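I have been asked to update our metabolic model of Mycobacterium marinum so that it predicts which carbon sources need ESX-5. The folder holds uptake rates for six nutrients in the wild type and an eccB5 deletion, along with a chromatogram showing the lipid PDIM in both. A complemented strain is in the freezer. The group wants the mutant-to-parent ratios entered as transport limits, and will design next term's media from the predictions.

Those ratios could build a second defect into every prediction. Surviving without ESX-5 selects for leaky outer membranes, and PDIM loss is only one cause, so the chromatogram clears nothing. First I'll compare inhibition areas around ampicillin-clavulanate discs for the exact parent, mutant and complemented strain, in triplicate. If both derivatives are hypersensitive although complementation restores PE_PGRS secretion, the background is probably leaky. Then I'll enter only differences that complementation reverses, labelled as specific to that background. I also can't call the other nutrients ESX-5-independent, since leakage could conceal their dependence.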